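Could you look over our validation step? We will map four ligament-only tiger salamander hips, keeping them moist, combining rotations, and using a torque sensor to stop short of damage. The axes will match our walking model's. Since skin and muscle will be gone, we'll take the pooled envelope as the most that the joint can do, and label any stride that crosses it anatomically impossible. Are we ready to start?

The measurements can go ahead, but the label claims more than they can supply. You are reading "the furthest we observed" as "the furthest possible". With few individuals and a protective stopping rule, those can be well apart, however precise the instrument.

Your four hips set the observed edge, and a real stride may lie beyond it. You would then fail a model for walking correctly.

This can happen with just your precautions. An ordinary salamander step can exceed cadaver hip extension by around 20°, and cadaver maxima can themselves differ by more than 40°. Data are sparse. Individual anatomy and cautious torques are both possible explanations.

Keep each specimen's endpoints, since equal total excursions can conceal a shift towards extension. For any stride that crosses the boundary, measure its distance to the nearest sampled pose. If that is comparable to the variation among hips, label it "outside our sampled range, not excluded", and judge it against living bone poses, ideally from biplanar X-ray video.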